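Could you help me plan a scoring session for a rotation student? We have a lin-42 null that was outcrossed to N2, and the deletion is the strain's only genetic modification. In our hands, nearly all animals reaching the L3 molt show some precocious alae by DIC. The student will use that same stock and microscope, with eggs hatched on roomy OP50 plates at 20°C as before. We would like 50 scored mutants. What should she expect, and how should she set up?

Counts like yours arise when seam cells lay down adult cuticle a stage early, leaving ridges that DIC shows directly. The frequency can fail to carry over when an integrated multicopy reporter such as scm::gfp is crossed in, because some of these arrays strongly suppress the early alae. Your strain carries only the deletion, and it is the stock that gave you the baseline. She can use your usual figure and expect some alae in nearly every animal she scores.

Have her spread about 300 eggs over several seeded plates. Roughly three quarters will arrest as young larvae, which still leaves a margin over 50. Keep food plentiful, as you already do, and grow some N2 so she can see normal cuticle at the same stage.

She should follow a few larvae through their molts to learn the timing, then pick growing mutants at vulval invagination. Ask her to record absent, partial and complete alae, and to report the fractions with any and with complete alae. Expect the second to be lower.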